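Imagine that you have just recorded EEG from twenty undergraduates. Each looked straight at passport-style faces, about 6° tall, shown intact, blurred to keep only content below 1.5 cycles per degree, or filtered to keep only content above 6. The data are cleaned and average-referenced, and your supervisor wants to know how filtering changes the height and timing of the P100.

You will be tempted by O1, Oz and O2. But small, central high-pass faces can turn all three negative just then, so pooling cancels part of one condition's P100. Averaging across conditions can hide this. Measure every condition at PO7 and PO8, and because not every lab sees the reversal, first plot each condition separately at all five sites, confirming positive peaks where you measure. Will the high-pass peak be earlier, later, smaller or larger? Labs disagree, so assume nothing. Start with 60 to 140 ms, and extend that shared window until every peak fits comfortably.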